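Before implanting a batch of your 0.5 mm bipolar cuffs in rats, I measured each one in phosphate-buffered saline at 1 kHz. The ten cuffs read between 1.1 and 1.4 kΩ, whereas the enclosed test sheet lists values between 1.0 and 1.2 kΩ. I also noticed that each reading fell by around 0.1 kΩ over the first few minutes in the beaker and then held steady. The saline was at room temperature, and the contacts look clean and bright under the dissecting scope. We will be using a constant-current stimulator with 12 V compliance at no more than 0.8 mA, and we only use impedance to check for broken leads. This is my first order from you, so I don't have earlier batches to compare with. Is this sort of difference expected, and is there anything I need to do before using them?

Yes, that difference is expected, and the cuffs are fine to use. Saline temperature, concentration and the meter's test signal can easily shift readings by 0.1 to 0.2 kΩ. The early fall is typical of the contacts wetting and small bubbles clearing.

You also have plenty of compliance. At 0.8 mA, 1.4 kΩ needs only about 1.1 V. Electrode polarization will add to that, and impedance commonly rises to a few kΩ as tissue grows around the cuff, but 12 V should cover both comfortably.

Only routine preparation is needed:

1. Record each cuff's settled reading as its reference value.
2. Rinse off the saline with deionized water so that salt doesn't dry on the contacts, then sterilize according to the supplied instructions.
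3. Soak each cuff in sterile saline for a few minutes before placement and flush out any bubbles, since trapped air can mimic a broken lead.
4. Measure again before closing, while a cuff is still easy to replace, and use that as your implanted baseline.

In later checks, a gradual rise over the first couple of weeks is normal. A broken lead usually shows as a sudden jump to tens of kΩ or more, or a reading that flickers with movement. If you see that, check the connector first.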